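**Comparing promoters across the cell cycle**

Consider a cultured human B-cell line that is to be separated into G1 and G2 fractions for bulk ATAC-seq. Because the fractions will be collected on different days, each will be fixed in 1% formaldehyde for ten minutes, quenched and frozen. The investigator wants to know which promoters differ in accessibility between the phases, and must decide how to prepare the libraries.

Tagment these nuclei at 55 °C. The customary 37 °C suits native nuclei, in which the hotter reaction lowers transcription start site (TSS) enrichment. Fixation reverses this relationship: in lightly fixed human B cells, 55 °C gives about 1.5 times the enrichment obtained at 37 °C. That recovers only part of the signal lost to fixation, and it brings more mitochondrial reads and a slight shift in coverage from enhancers toward promoters.

Assess the libraries by TSS enrichment, mitochondrial fraction and fraction of reads in peaks together. The last barely responds to temperature in fixed nuclei, so used alone it hides the improvement.

For the cell-cycle comparison, combine about 20,000 washed nuclei from each fraction with Tn5 in a 20 µl reaction, and incubate for 30 minutes at 55 °C. Reverse the crosslinks by adding 60 µl Buffer EB containing 0.067% SDS and 1.33 mg/ml proteinase K, shaking at 1,000 rpm for 15 hours at 65 °C. Then purify, amplify and size-select the G1 and G2 libraries identically.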